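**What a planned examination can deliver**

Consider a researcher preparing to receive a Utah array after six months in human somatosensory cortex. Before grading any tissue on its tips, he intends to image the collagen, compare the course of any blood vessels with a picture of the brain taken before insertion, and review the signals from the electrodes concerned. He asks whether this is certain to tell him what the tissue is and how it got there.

Native pia can come out on the tips of a human Utah array, and it produces second-harmonic signal as scar does. His plan is therefore the right one, but it does not guarantee an answer.

It requires a usable photograph and visible vessels. If the traced vessels follow the photographed ones, at least part of the covering is pia, although scar may be mixed in. If no vessels can be seen, both pia and fibrosis remain possible.

How the tissue got there is harder to settle. Withdrawal may draw pia over the tips, or the array may retreat into it while implanted. Large spikes from the matched region weigh against failed insertion, and their persistence until just before explantation favours displacement at removal. Timing stays open if the spikes fade, or if recording stops weeks earlier or before an intervening operation.

He should proceed, reporting pia where vessels match and collagen-rich tissue of undetermined origin elsewhere, and comment on timing only where the final recordings support it.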